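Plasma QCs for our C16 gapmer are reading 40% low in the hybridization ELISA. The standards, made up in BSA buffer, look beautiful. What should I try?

Make the standards in the same plasma as the QCs, with the same anticoagulant and dilution. Your likeliest problem is matrix mismatch: plasma proteins bind both the C16 and a phosphorothioate backbone, hindering hybridization in a way that BSA buffer only partly mimics. A consistent 40% suppression will cancel out with a matched curve.

To confirm it, run one plate with both curves and freshly spiked low and high QCs. Dilute the high QC 1:10, 1:30 and 1:100 in assay buffer, keeping it within range. If corrected recovery climbs with dilution, you have matrix interference. Use the lowest dilution that works, and keep the plasma percentage constant across wells.

If suppression varies between plasma lots or costs too much sensitivity, digest standards and samples with proteinase K. Start around 0.5 mg/mL for an hour at 55 °C, then heat at 95 °C for 10 to 15 minutes so the protease doesn't attack your detection reagents. Dilute first to avoid coagulation, and check that the conjugate survives using a buffer standard.

The next suspect is loss before spiking, since C16 oligos stick to plastic in dilute, protein-free solutions. Put the same working stock into BSA buffer and plasma side by side. If both read low against your usual standards, remake it in low-bind tubes with about 0.05% Tween 20. Keep the spike below 5% of the plasma volume.

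If fresh QCs pass against the plasma curve but stored ones fail, check thawing and mixing, then stability. Use EDTA plasma, work on ice and freeze single-use aliquots. Should recovery remain erratic, try solid-phase extraction, checking recovery of the conjugate itself. Be wary of phenol/chloroform, because the lipid can pull it out of the aqueous phase.

Before running study samples, check about six individual plasma lots, aiming for QCs within 20% of nominal, or 25% at the quantification limits.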